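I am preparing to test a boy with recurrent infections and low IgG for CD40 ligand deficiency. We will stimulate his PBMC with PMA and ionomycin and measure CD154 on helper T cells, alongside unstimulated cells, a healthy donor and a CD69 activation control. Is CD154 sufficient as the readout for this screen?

Yes. CD154 alone is questionable for inferring tuberculosis sensitisation from thawed, peptide-stimulated adolescent PBMC, where it often appears despite a negative interferon-gamma release assay. That application varies between labs and needs local validation. Your stimulus bypasses antigen recognition, and CD154 is itself the protein under investigation, so no claim about specificity is involved. Confirm activation with CD69, then compare his CD154 with the healthy donor's. Since some nonfunctional variants still stain, proceed to *CD40LG* sequencing if expression is reduced or clinical suspicion remains strong.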